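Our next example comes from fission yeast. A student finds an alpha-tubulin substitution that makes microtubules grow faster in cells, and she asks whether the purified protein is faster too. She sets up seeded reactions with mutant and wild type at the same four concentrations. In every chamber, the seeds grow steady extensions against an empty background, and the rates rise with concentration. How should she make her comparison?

Recall that some mutants assemble so readily in solution that seeded growth becomes unmeasurable at wild-type concentrations. Those need a series of lower concentrations, with blending into wild type as the fallback. But her mutant elongates cleanly in every chamber, so she already has a shared working range. She should simply compare rates at matched concentrations, fit rate against concentration for each protein, and compare the slopes across independent repeats. If the proteins turn out alike, she should accept that, because faster growth in cells need not survive purification.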